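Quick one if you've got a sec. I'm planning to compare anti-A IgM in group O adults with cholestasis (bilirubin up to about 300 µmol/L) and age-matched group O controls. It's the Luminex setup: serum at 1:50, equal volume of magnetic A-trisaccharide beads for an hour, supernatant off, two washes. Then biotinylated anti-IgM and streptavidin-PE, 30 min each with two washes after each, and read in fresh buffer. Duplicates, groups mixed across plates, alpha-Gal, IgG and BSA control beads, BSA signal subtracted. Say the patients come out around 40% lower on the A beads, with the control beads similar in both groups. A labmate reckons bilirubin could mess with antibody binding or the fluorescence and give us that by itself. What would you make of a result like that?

For your labmate to be right, bilirubin would have to remove 40% of the A signal while sparing the control beads, so I'd look at where it could act.

The optical route is very unlikely. Your highest sample falls from 300 µmol/L to about 3 µmol/L during incubation, and six washes follow before reading in fresh buffer. Bilirubin also absorbs mainly near 450 nm, well away from PE excitation at about 532 nm and emission near 575 nm. Any pigment retained on the beads should affect the alpha-Gal signal too.

What the controls could miss is selective interference with anti-A binding during the serum hour. But those 3 µmol/L sit alongside roughly 5–6 µmol/L of serum albumin, which binds much of the pigment. The remainder would have to be a potent inhibitor of anti-A while leaving another anti-carbohydrate IgM alone, and bilirubin bears no resemblance to the trisaccharide. Bile acids, diluted to a few µmol/L at most, are likewise far below detergent concentrations.

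I'd read the result as a real reduction in A-binding IgM in the patients. Similar alpha-Gal signals argue against both general assay suppression and a general fall in natural IgM. Use a reference serum dilution curve before calling it 40% less antibody, since fluorescence needn't scale proportionally, and bear in mind that the comparison doesn't show that cholestasis itself caused the difference. If your labmate wants a demonstration, spike control sera to 300 µmol/L bilirubin alongside a vehicle control. I'd expect little or no change.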